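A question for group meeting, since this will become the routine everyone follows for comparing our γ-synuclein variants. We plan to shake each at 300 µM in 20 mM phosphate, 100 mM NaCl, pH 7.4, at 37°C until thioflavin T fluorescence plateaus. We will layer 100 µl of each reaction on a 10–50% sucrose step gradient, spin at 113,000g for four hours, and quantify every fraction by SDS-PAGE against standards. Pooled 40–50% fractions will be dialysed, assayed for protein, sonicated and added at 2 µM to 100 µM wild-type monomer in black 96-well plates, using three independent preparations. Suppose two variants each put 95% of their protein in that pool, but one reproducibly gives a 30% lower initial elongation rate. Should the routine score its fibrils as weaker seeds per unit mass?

A 30% difference across three independent preparations is unlikely to be plate noise. Variant fibrils may differ in thioflavin T brightness, but the added material is wild type in both reactions, so this matters only if the seeds propagate different structures. Sonication may yield different numbers of ends, which would prevent a claim about elongation per end, although it is a legitimate part of potency per unit mass under a fixed treatment.

That leaves the mass itself. Treating total protein as fibril works for stable amyloids kept far above their solubility, as in concentrated α-synuclein seed stocks. However, γ-synuclein assembles much less readily at neutral pH, and the 95% describes material formed at 300 µM, before dialysis. The remaining 5% allows a solubility as high as roughly 15 µM. Assuming a pool of 1 to 2 ml, the recovered protein will be at only about 14 to 29 µM, and will stay there throughout dialysis. Fibrils could therefore survive the spin yet partly dissolve afterwards, to an extent that differs between variants.

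Nothing in the routine would reveal this. A membrane that retains monomer would leave it to be counted as seed by the protein assay. A nominal 2 µM dose containing 1.4 µM fibril could then account for the entire deficit against an intact competitor, and would do so reproducibly. Dissolution may prove too slow to matter, but equal gradient yields cannot establish that. It is less concerning in the wells, where 100 µM monomer is supporting net growth.

The routine should therefore not score the fibrils as weaker on this result alone. After dialysis, immediately before sonication, ultracentrifuge an aliquot, measure total and supernatant protein, and dose the seeds by the sedimentable difference. If the deficit persists, score the variant as weaker per unit sedimentable mass under that sonication protocol. Confidence is high that this check is warranted, although differential dissolution remains only a risk.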